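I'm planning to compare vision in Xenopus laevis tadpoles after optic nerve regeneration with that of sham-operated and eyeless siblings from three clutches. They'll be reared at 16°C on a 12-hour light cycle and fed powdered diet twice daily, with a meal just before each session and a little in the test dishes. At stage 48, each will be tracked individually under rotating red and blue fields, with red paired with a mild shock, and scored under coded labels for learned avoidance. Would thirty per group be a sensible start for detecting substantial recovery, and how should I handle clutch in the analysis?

Thirty per group gives about 80% power for a difference of three quarters of a standard deviation in avoidance, or for roughly 40% learners against 10%. That suits substantial recovery relative to eyeless animals. It would be weak for separating nearly complete from complete recovery, so a nonsignificant difference from shams would not establish normal vision.

Food in the dishes might seem to compete with the task, but shock supplies the motivation, so satiety should cost little, and hungry tadpoles could spend more of the session foraging. A small amount is unlikely to obscure tracking. Rearing at 16°C slows axon growth, but it also slows development and lengthens the time available before testing. I cannot judge that interval without your surgery date, and the result will describe recovery by stage 48, which may fall short of eventual recovery. Pineal light sensing or simple escape from shock could mimic avoidance, but your eyeless siblings share both. I am assuming the lesioned animals have no intact optic nerve, since one good eye could solve the task.

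Clutches are what you have fewest of. Three cannot support a reliable estimate of variance between clutches, however many tadpoles each contributes. They work well as blocks, though, because comparing siblings removes shared differences in activity and learning ability.

Go ahead with thirty per group, ten from each clutch. Use one score per tadpole, its avoidance after training, and fit treatment and clutch as fixed effects with baseline preference as a covariate. Make regenerated versus eyeless the primary contrast, read sham versus eyeless as confirmation that the assay worked, and report the remaining gap to shams with its confidence interval.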